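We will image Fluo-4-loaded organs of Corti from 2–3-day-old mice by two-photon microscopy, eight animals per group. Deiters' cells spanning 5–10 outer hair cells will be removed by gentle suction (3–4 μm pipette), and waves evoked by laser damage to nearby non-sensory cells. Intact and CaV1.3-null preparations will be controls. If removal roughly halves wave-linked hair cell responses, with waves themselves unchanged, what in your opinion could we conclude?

Suction could do more than remove Deiters' cells, since it can also tug on or tear the adjacent hair cells. To explain a halving, injury would have to silence about half of them or substantially weaken most. Damage on that scale should usually show as swelling, dye loss, raised resting fluorescence or lost spontaneous spiking. It is unlikely to go unnoticed after gentle removal with a fine pipette. Your CaV1.3-null preparations test channel dependence rather than health, so compare those features in your existing recordings.

Removal also releases ATP, which could briefly desensitise purinergic receptors. ATP is washed away and degraded quickly, so this should matter little after a recovery period, and unchanged waves argue against widespread desensitisation. The laser lesion is common to both groups and cannot readily explain their difference.

With baseline hair cell activity preserved, I would conclude that neighbouring Deiters' cells contribute substantially to coupling waves to outer hair cell calcium responses at this age. Loss of the responses in the nulls would show that they depend on CaV1.3. The result would not identify the messenger, and the remaining half could reflect signals from surviving supporting cells or ongoing spontaneous activity.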